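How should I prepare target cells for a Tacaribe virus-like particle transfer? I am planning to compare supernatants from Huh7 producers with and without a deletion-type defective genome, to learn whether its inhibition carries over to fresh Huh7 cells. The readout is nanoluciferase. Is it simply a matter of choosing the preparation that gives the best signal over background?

The brightest preparation can give you the wrong answer. Overexpressing nucleoprotein (NP) and polymerase (L) in targets boosts luminescence while largely hiding the interference, although the inhibited producers' supernatant contains less minigenome. This happens in Huh7 cells with 15 ng NP and 55 ng L plasmid per 96-well, transfer at 72 hours and reading 72 hours afterwards.

Plate both untransfected and helper-supplied targets. To find out whether the weaker untransfected signal is sufficient, apply control supernatant neat and at three-, ten- and thirtyfold dilutions. Wash following uptake, reading spare wells right away to see how much enzyme merely came along. Use supernatant from L-free producers as your blank.

If the endpoint is unconvincing, try helpers matched to the producer dose per square centimetre and titrate to the least you can read clearly. A negative there needs a dilution response and a working inhibitory genome control.

If the untransfected endpoint follows dilution and clearly tops both carry-over and blank, draw your conclusion from those cells.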